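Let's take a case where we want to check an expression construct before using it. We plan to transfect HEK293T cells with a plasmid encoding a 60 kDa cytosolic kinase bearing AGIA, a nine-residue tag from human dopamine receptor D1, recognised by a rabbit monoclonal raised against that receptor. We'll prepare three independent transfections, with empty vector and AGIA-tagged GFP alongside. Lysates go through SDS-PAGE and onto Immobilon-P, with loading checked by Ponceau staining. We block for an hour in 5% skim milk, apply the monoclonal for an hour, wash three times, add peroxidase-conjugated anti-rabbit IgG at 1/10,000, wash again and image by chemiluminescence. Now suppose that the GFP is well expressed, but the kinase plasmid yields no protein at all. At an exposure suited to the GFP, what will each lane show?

Let's start with what makes the light. We get signal wherever peroxidase sits, which means wherever the secondary finds rabbit antibody. HEK293T lysate contains no rabbit IgG, so a band essentially requires something on the membrane that binds the monoclonal.

Since the tag comes from human dopamine receptor D1 and these are human cells, we should ask whether they supply that something themselves. The receptor is about 50 kDa and runs higher when glycosylated, so it could land near our kinase. But to show at this exposure, it would need to reach roughly a percent or more of the level of overexpressed GFP. D1 is mainly a neuronal receptor, and HEK293T cells make little or none, so we expect it to fall far short.

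Could an unrelated protein cross-react? It would have to be abundant and mimic the epitope well enough to hold a high-affinity monoclonal through the washes. We have no reason to expect that, especially at a short exposure. Such a band would also appear in the empty-vector lane, so we wouldn't mistake it for the kinase.

We therefore expect one strong band at roughly 28 kDa in the AGIA-GFP lane. The empty-vector lane will be blank, and all three kinase lanes will look the same, with nothing at 60 kDa. Ponceau will show comparable protein across the lanes. With loading and detection both confirmed, we would correctly conclude that the construct gives no detectable tagged kinase.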